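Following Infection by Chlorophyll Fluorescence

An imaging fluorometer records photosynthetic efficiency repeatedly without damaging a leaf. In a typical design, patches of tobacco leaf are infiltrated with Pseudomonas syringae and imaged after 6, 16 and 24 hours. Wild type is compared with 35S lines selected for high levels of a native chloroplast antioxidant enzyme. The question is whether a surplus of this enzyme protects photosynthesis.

Each image needs a matching expression measurement, because levels recorded before infection may be too high or too low. Output from 35S can weaken, continue unchanged or strengthen within a day, and native gene induction can cancel a transcript surplus. Reports conflict for reasons still unknown, so test each construct directly.

At every imaging time, harvest infiltrated patches from parallel plants. Quantify transcript and protein, counting native and transgenic products together, and calculate overexpression as infected transgenic divided by infected wild type. Claim a surplus only for the times when this ratio confirms one.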